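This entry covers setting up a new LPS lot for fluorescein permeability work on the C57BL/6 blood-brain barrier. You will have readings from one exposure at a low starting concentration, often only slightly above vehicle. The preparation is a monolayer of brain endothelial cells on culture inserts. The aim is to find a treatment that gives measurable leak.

1. Confirm that you are treating cultures. In mice, escalating one injection can kill before leak becomes useful, so 2 mg/kg on two consecutive evenings is worth piloting, although laboratories disagree. Inserts cannot develop fatal systemic illness, so ordinary titration applies.
2. Expose separate inserts once to increasing concentrations, with vehicle controls, to locate the responsive range.
3. Measure fluorescein passage alongside viability, because dead cells also let dye through.
4. Choose the lowest concentration giving clear leak with viable cells, and verify it in a fresh preparation, since sensitivity varies.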